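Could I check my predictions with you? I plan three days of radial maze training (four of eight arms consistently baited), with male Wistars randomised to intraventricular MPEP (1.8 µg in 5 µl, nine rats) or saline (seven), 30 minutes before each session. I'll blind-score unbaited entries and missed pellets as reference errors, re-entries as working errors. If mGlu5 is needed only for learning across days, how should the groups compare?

Your two scores separate what a rat must carry between days, which arms hold food, from what it needs within a trial, which arms it has just visited. The task was developed in hungry, habituated rats using room landmarks over many sessions. Wistars have poorer vision than pigmented strains but can learn it with large, clear cues. Three days captures only early acquisition, so the saline rats must improve in that time for a deficit to show. I would expect modest improvement, and hence a modest gap.

MPEP could also alter movement or anxiety, which matters because a rat that stops exploring misses pellets and collects reference errors. To mimic your prediction, though, that effect would have to spare the first session and then grow, without disturbing re-entries. That is unlikely with this small central dose, and you can check it from entries per minute and by tabulating missed pellets separately from unbaited entries.

If mGlu5 is needed only for learning across days, the groups should start with similar reference errors. Saline rats should then improve while MPEP rats improve less, with the clearest gap on day three, so the test is the treatment-by-day interaction. Working errors should remain similar between groups, especially per arm entry, since extra wrong choices create more opportunities to re-enter. If the saline curve is still flat on day three, extend training before concluding that mGlu5 is dispensable.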